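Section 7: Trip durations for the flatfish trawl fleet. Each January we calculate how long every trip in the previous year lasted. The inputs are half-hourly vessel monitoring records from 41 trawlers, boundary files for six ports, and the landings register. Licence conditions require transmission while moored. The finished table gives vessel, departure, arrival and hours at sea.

1. Tabulate gaps near ports. Despite the licence, roughly one trip in eight may lack a port record at either its start or end, so boundaries alone merge or mistime trips.
2. Resolve gaps, because flags supply no times. Compute gap − (distance to port before + distance after)/transit speed. Split inbound-then-outbound tracks with time left to stop.
3. Tune thresholds per port on known trips, because approaches differ.
4. Match landings by vessel, date and area to corroborate calls.
5. Extend each end by its travel time to the dock, because gap midpoints can include moored hours.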